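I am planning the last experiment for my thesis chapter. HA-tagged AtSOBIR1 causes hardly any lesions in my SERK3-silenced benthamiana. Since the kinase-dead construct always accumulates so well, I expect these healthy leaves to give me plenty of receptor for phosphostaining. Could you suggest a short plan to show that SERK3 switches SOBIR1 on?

Expect less SOBIR1, possibly too little to stain. Unlike inactivating its kinase, removing SERK3 lowers its abundance, which could itself explain the missing lesions. Check this by immunoprecipitating from equal total protein before collapse.

Then co-express SOBIR1 in unsilenced leaves with a neutral control, wild-type BAK1, or untagged dominant-negative D416N or C408Y, matching receptor levels through the inoculum. Divide the receptor's Pro-Q Diamond signal by its Sypro Ruby signal. Lower ratios and fewer lesions than with wild-type BAK1 support a signalling requirement, without proving direct phosphorylation.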